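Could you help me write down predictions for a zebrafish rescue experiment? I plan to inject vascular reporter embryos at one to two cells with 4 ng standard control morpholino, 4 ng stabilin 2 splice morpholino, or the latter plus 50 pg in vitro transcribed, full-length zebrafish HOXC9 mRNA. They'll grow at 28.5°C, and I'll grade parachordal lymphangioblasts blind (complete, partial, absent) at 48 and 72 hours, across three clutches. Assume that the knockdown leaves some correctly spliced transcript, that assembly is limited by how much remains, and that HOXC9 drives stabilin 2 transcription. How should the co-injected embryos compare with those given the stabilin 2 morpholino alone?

The prediction depends on whether extra transcription can get past a splice block. Here some stabilin 2 pre-mRNA escapes the morpholino, so making more should yield more correctly spliced message, even if the escaping fraction stays constant. Because that message limits assembly, an increase should improve the phenotype. An upstream factor could not rescue a null this way, but it can rescue a partial knockdown.

If the experiment nevertheless misled while the control morphants looked normal, one unseen cause would be the HOXC9 mRNA itself, since no group receives it alone. Ubiquitous Hox expression can disturb axial or vascular development and so conceal a rescue. To erase the benefit, however, it would have to harm roughly as many embryos as it helped. At a modest 50 pg that is unlikely, and substantial damage would probably show as abnormal trunks or intersegmental vessels in the same reporter embryos. An mRNA-only group would measure this cheaply, but the concern does not reverse the prediction.

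Another unseen cause would be the RNA fading too early. Injected message declines over the first day or two, while the venous sprouts that supply these cells emerge at roughly 30–36 hours. That is near enough for HOXC9 protein and the stabilin 2 it has induced to contribute, so decay is more likely to limit the rescue than abolish it. Measuring correctly spliced transcript at that stage would help interpret a negative result.

The co-injected embryos should therefore show partial rescue, with more complete and fewer absent parachordal lymphangioblasts than embryos given the stabilin 2 morpholino alone, while probably remaining below controls. The difference should be evident at 48 hours and run in the same direction at 72, although it may narrow if the morphants catch up. Correctly spliced stabilin 2 should rise, with the mis-spliced product still present.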